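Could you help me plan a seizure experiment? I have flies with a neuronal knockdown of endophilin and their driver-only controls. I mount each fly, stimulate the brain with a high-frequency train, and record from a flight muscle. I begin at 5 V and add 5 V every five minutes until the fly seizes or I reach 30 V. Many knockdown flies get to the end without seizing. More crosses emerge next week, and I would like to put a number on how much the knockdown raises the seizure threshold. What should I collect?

First find out whether it raises the threshold at all. Trains too weak to cause a seizure can apparently protect a fly against later ones, even after five minutes of rest, and more so in some genotypes than others. Your non-responders might have seized had their first train been strong. Entering them as "above 30 V" could greatly inflate your estimate.

1. Pilot a higher start in fresh flies, comfortably above the voltage at which your responders usually seize. I will assume 20 V suits your rig.
2. Randomly divide each genotype between two arms. One gets 5, 10, 15, 20, 25 and 30 V. The other gets only 20, 25 and 30 V. This split matters more than anything else here.
3. Use 2 s trains of 0.1 ms pulses at 200 Hz, five minutes apart, and stop at the first seizure. Check giant fiber responses with single pulses so that failed preparations are not scored as resistant.
4. Take the fraction seizing as your main outcome, and compare genotypes within each arm by Fisher's exact test.
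5. From those fractions, calculate D = (knockdown − control, low start) − (knockdown − control, high start). Its standard error is about √Σ[p(1−p)/n], summing over the four groups with seizing fraction p and size n. Twenty flies per group gives a 95% interval of roughly ±40 percentage points.
6. Report first-seizure voltages for low-start responders separately, as a selected subset. The other arm cannot resolve thresholds below 20 V.

Resistance in both arms supports lower baseline susceptibility. Resistance only after a low start suggests stimulation history, although those flies also spend longer mounted. A high-start group that waits an extra 15 minutes separates the two.

The evidence for this protection comes from small groups in one laboratory, and some strains show little of it. Let your own arms decide, and fit a censored threshold model only if they agree within each genotype.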